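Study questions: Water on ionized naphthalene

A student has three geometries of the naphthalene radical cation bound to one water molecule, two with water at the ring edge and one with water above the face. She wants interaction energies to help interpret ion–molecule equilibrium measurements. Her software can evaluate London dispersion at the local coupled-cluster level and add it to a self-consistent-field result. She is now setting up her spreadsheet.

Take the reference interaction energy from unrestricted Hartree–Fock (UHF), and reserve the restricted determinant for the dispersion part of HFLD.

**1. What should the spreadsheet calculate?**

It should calculate E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp, with both fragments in the full basis of the complex. Only E_disp comes from quasi-restricted orbitals (QROs).

**2. Wouldn't one spin-pure determinant throughout be safer, given how UHF can spoil MP2?**

No. MP2 behavior does not predict HFLD behavior. Dispersion hardly changes with the reference, while the Hartree–Fock term does. For this class of complex, restricted reference energies tend to add errors of around half a kcal/mol. Their missing spin polarization may be responsible, but that is unproven.

**3. What finding would justify reconsidering?**

Strong spin contamination would. She should read ⟨S²⟩ for all three complexes and the bare cation. A value about 0.2 above 0.75 is a rough warning to calculate QRO and restricted open-shell totals too. A CCSD(T) check on one geometry is advisable anyway, especially if those totals disagree.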